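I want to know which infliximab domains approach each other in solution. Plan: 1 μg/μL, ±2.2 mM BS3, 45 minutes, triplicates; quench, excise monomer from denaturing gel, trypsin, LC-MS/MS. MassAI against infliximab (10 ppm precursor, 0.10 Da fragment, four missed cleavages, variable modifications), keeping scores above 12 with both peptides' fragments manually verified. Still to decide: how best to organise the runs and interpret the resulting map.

Run the three crosslinked samples and three untreated controls in randomised order, with blanks between them, and map the links found in at least two replicates and no control. Read each as two sites that come within roughly 30 Å, alpha carbon to alpha carbon, at least some of the time.

Could ordinary peptides or noise pass as crosslinks? Four missed cleavages and variable modifications do allow chance mass matches. However, the database holds just two chain sequences, and a false pair would need convincing fragments from both peptides on manual inspection, then have to recur only with BS3. That is too unlikely to shape the domain map.

Keep the gel non-reducing so that the roughly 150 kDa band selects links within one antibody. Group the links by domain pair and measure them on an IgG1 model, trying both copies of each chain. Links within domains should mostly fit, while clusters of longer Fab-to-Fc links would indicate bending at the hinge. Missing links say little, since BS3 needs accessible amines.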